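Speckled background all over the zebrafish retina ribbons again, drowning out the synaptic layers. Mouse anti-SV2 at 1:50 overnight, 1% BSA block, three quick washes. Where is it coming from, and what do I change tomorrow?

The likeliest source is excess or aggregated primary sticking to the sections, helped by the short washes. Secondary aggregates come next, followed by ribbons drying during solution changes.

Tomorrow, spin both diluted antibodies at about 13,000 g for five to ten minutes and use only the top of each. Make fresh, filtered buffers, treat with 50 mM glycine for five minutes, and block for 30 minutes in TBS with 1% BSA, 0.05% Tween 20 and 5% serum from the secondary's host. Compare SV2 at 1:50, 1:200 and 1:500. After each antibody, wash five times for five minutes, always leaving liquid over the ribbon.

Include one ribbon without primary, and look at an unstained one. If only the ribbons given SV2 are speckled, choose the dilution that best separates the plexiform layers from the nuclear layers. Speckles without primary call for a fresh, cross-adsorbed secondary, while speckles on the unstained ribbon suggest dirty coverslips or boat water. Check the empty resin too, since signal there cannot be tissue autofluorescence.

Real SV2 puncta recur in adjacent sections, whereas random specks do not. If dilution fades the synaptic layers and background together, try a fresh lot of SV2 or a synaptophysin antibody validated in zebrafish.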